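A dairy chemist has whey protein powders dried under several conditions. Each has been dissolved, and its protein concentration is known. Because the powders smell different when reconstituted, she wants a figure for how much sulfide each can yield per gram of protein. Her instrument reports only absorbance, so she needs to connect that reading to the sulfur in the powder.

Suppose m milligrams of protein contain L µmol/g of alkali-labile sulfur, making mL nanomoles in all. A fraction r is released, a fraction t of that is trapped, and conversion to methylene blue gives k absorbance units per nanomole at 663 nm. Thus

A − A(blank) = k × r × t × m × L.

Sulfide standards need no release, so they cannot correct a low r. The conditions must maximize it. Adding a reductant seems logical, but alkali suffices, and ascorbate drives the yield steeply down in NaOH at 80 °C. Therefore give 0.5 mg protein in 50 µL no reductant, and use 100 µL of 0.4 M trisodium phosphate, which varies less than NaOH.

Late zinc shrinks t roughly fivefold, so include 15 µL of 10% zinc acetate beforehand, with 50 µL of 0.5 M SDS to prevent protein pelleting. Since r grows with time, shake capped at 95 °C for 45 minutes, confirming the plateau for whey.

Develop the washed pellet. With slope s from identically processed standards,

L = [A − A(blank)] / (s × m).

Disulfides contribute, so L is not polysulfide content.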